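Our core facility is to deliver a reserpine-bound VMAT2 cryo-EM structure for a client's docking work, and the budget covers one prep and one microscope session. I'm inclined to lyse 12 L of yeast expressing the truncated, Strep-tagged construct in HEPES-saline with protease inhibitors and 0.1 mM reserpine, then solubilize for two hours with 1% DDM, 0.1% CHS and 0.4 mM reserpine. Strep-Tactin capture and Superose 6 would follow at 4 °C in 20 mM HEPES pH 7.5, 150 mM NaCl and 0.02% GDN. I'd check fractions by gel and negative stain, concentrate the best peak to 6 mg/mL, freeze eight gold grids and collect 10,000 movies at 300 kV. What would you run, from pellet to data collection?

The main risk is a good map with no reserpine in it. Adding inhibitor at lysis works when a ligand binds its target unaided. Reserpine's nearly irreversible binding, however, belongs to VMAT2 in sealed, acidified vesicles, where the proton gradient drives the transporter toward the cytoplasm-facing state that accepts the drug. Lysis dilutes the ATP sustaining that gradient, and detergent abolishes it. Two hours at 0.4 mM might still load the protein, but much of the drug will sit in micelles, and loosely bound drug could leave during two ligand-free columns. Findings on such loss vary from lab to lab. I can't predict the occupancy, and neither a gel nor negative stain would reveal it.

The detergents worry me less, since DDM/CHS followed by GDN is a gentle route for this kind of transporter. Yeast's biotinylated enzymes can bind Strep-Tactin, but your sizing column and gel should expose them. VMAT2 is small enough to make alignment difficult, though 10,000 movies from thin ice give it a reasonable chance, and adding a fiducial would be a new project.

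I would load the drug while the cells are intact and keep it present thereafter. Resuspend the fresh, unfrozen pellet in glucose medium buffered near pH 7 with 0.1 mM reserpine for an hour at 30 °C, so the yeast's own proton pumps can energize its internal membranes. Then lyse, solubilize and purify as planned, with 10 µM reserpine in the column buffers, concentrate to 6 mg/mL and freeze your eight grids. Before committing the microscope session, recapture a small aliquot, wash it briefly in drug-free GDN buffer and measure reserpine per protein by LC-MS against a protein-free resin blank. Collect if the ratio approaches one. If it is low, hold the grids and consult the client, because an empty or lumen-facing pocket could misdirect their docking.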